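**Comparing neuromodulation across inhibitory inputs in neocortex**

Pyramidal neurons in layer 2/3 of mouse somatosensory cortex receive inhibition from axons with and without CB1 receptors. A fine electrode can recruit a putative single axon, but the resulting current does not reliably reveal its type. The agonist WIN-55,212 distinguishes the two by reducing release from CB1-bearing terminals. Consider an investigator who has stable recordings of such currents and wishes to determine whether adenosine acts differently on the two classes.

The design depends chiefly on how long the slice is exposed to WIN. Conventional applications last ten minutes or more, after which this lipophilic compound clears poorly. An antagonist restores transmission but leaves the receptors occupied. Assigning an axon to a class, however, requires only a detectable decrease. A short, submaximal exposure under rapid perfusion can reverse unaided, probably because little compound enters the tissue.

Evidence for this reversal is sparse and comes from juvenile rat hippocampus. In mouse cortex, first perform steps 1-4 alone to confirm that responses return.

1. Submerge a 300 µm slice at about 32 °C, perfusing at 10-12 ml/min with ionotropic glutamate receptor blockers.
2. Record five minutes of control responses, stimulating just above threshold once every 10 seconds.
3. Introduce 1 µM WIN for two minutes only. Average the sweeps spanning the depression, with failures included, and judge them against control windows of the same length. A fall to around 60% of control is a rough guide to sensitivity, although axons differ considerably.
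4. Perfuse WIN-free solution, with no CB1 antagonist, for about five minutes. Require a stable return to the control range. Failing that, prolong the wash or exclude the recording.
5. Apply adenosine and measure its settled effect.
6. Remove adenosine and confirm recovery as a check against rundown.
7. For WIN-insensitive axons, finish with 10 µM arecaidine but-2-ynyl ester tosylate. This M2 agonist roughly halves putative parvalbumin inputs in hippocampus, but needs validating as a cortical marker.

Recheck reversibility whenever flow is slower, slices are cooler or thicker, an interface chamber is used, or exposure is lengthened or repeated. Where it fails, reserve WIN for the end or classify by depolarization-induced suppression of inhibition.

A restored current demonstrates functional recovery, although some receptors may still hold drug. Include adenosine-first controls if receptor interactions would affect the conclusion. The brief depression should not be reported as maximal CB1 inhibition, which is probably greater.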